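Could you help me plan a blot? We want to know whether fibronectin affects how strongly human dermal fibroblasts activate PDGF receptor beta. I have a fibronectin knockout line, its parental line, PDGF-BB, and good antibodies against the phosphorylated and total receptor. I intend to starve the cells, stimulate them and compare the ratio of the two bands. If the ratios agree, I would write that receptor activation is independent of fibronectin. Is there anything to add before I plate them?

Add a set of dishes for measuring receptor at the cell surface. PDGF reaches only that pool, whereas your total band also includes receptor inside the cell, so matching ratios would not show that accessible receptors respond equally.

Losing a matrix protein can shift the surface pool. Cultured myotubes lacking collagen Q keep their usual amount of the receptor MuSK but display roughly 40% less. Their phospho/total after agrin looks normal, while phosphorylation calculated per surface receptor is substantially higher. Such masking isn't established for fibronectin and the PDGF receptor, so build the check into your experiment.

1. Plate extra dishes of both lines and starve them with the rest. Give these no PDGF, because activation can draw receptor inside and change the pool you want to measure.
2. Stimulate the main dishes and obtain phospho/total as planned.
3. Label the extra dishes, with cells intact, using a membrane-impermeable biotinylation reagent. Quench, lyse, save some input and capture the labeled proteins on streptavidin.
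4. Blot the captured material for PDGF receptor beta and normalize it to a surface loading control such as transferrin receptor. Measure total PDGF receptor beta in the input.
5. Express every value relative to the parental line, then compare surface/total between lines. This is the deciding comparison. If the fractions match within error, your ordinary ratio is adequate.
6. If the surface level differs and total receptor is unchanged, divide relative phospho/total by the relative surface level.

The result of that division is an index, since the phosphorylation still comes from whole cells and the surface measurement from other dishes. It belongs beside the overall value in your figure.

Plate the extra dishes now, and write your sentence about fibronectin once you can show phospho/total, the surface level and the corrected value together.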